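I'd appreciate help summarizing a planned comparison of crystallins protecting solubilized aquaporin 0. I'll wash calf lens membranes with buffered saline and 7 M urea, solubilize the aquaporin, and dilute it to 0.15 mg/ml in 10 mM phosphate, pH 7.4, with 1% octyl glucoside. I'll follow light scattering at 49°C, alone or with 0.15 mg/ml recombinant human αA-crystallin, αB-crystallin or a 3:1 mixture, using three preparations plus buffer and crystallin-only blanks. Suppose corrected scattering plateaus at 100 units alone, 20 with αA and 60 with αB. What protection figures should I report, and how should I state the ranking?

I'll start with what differs between the tubes besides the identity of the crystallin. Both subunits are about 20 kDa, so equal masses give essentially equal molar doses, roughly 1.4 per aquaporin monomer. The crystallin-only blanks remove their own scattering, though not that of any crystallin-aquaporin complexes. Soluble complexes should scatter much less than large aggregates, so I doubt they could explain a 40-unit gap. Still, scattering depends on particle size, so I wouldn't translate it into a percentage of aquaporin remaining native.

Then I wonder about the detergent. At 1%, octyl glucoside is about 34 mM, above its critical micelle concentration of roughly 20 to 25 mM. It could alter the two crystallins' assembly or exposed hydrophobic surfaces differently, so having it in every tube doesn't guarantee cancellation. The same goes for 49°C, since the two respond differently to heat. But these conditions are part of the question being asked, which is how well each protects solubilized aquaporin from heat aggregation. A selective effect would have to account for a twofold difference in suppression just to make them equal, and nothing given points to one. Even then, it would limit extrapolation to the lens while leaving the measured ranking valid.

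I'd calculate protection as the percentage reduction in corrected plateau scattering relative to aquaporin alone, and report 80% for αA and 40% for αB. My wording would be: "At a 1:1 mass ratio in 10 mM phosphate, pH 7.4, with 1% octyl glucoside at 49°C, αA-crystallin suppressed aggregation of solubilized aquaporin 0 more effectively than αB-crystallin, reducing plateau light scattering by 80% versus 40%." That is twice the suppression at this dose, which needn't mean twice the potency. I'd place the 3:1 mixture using its own measured plateau, since the subunits form mixed oligomers whose activity needn't be a weighted average.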